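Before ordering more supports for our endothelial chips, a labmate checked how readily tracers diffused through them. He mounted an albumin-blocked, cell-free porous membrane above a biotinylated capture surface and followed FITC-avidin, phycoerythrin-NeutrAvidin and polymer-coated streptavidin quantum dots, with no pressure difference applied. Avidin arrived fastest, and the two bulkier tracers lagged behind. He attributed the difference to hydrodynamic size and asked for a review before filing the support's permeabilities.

His reading is sound. Size becomes a poor guide when living endothelium offers tracers different ways across. In that setting, proteins use junctions while streptavidin dots appear to go through cell bodies, sometimes giving several times the apparent permeability of avidin. This membrane carried no cells. All three tracers had to diffuse through the same water-filled pores, so slower passage of the larger ones is just what he should expect.

He can finish the analysis in the normal way. After confirming that fluorescence is linear and the capture surface is far from full, he should fit the straight part of each accumulation curve. Permeability is P = (dI/dt)(V/A)/I₀, where I represents the amount captured beneath membrane area A, and I₀ represents the amount in donor volume V.

As a routine check, he can compare P with the inverse of hydrodynamic radius. The two should be roughly proportional if the pores are much wider than the tracers, while narrower pores will penalize large tracers further. He can then file the values as properties of the bare support.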